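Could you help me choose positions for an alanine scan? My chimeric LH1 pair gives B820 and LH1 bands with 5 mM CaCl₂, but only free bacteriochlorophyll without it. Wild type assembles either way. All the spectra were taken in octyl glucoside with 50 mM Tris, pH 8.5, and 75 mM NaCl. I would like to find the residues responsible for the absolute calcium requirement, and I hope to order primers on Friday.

Confirm the requirement before ordering. Your buffer's ionic strength is about 0.09 M, and even 0.06 M can erase a fragile chimera's calcium-free assembly while sparing wild type. Repeat near 0.02 M, using 435 mg Tris base and 221 mg Tris hydrochloride per 100 mL, with no salt. Compare no addition, 5 mM CaCl₂, and 15 mM NaCl as its ionic-strength match. Evidence for this effect is limited, so also test increasing salt. If calcium-free bands appear, design your scan around changes in fold enhancement, measured at low salt.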